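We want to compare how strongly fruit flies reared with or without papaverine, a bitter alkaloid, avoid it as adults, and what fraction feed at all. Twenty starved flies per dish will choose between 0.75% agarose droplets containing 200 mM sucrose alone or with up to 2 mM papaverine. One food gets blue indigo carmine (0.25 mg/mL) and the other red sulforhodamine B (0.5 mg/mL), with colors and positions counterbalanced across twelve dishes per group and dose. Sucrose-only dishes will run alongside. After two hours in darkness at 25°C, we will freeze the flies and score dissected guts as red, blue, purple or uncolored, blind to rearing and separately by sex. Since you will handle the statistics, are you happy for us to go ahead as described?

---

Gut color has to represent eating equally well for both foods, so I want to know whether anything in the droplets could break that link. The sucrose encourages feeding but also masks bitterness. Could 200 mM hide avoidance? It may weaken it at low doses, but both rearing groups face the same sweetness across a dose series, so the comparison stands. The dyes may have tastes of their own, which counterbalancing and the sucrose-only dishes cover.

What about papaverine's drug action? It inhibits phosphodiesterases and could alter gut movement. However, starved flies store much of a large meal in the crop, so a modest change in transit should rarely erase its color within two hours.

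Could papaverine interact with the dyes themselves? Its pKa is about 6.4, so in unbuffered, mildly acidic food it is mostly a bulky, hydrophobic cation. Both dyes are sulfonated anions, and such partners can form poorly soluble salts. Are the amounts comparable? Indigo carmine comes to about 0.54 mM with two negative charges, and sulforhodamine B to about 0.9 mM with one net charge. At 2 mM, there is enough papaverine to pair with all of either dye, which could also remove roughly half of the alkaloid from solution.

Would the controls reveal that? The sucrose-only dishes contain no papaverine, and swapping colors leaves any dye loss attached to the bitter food. Flies eating it might be scored as uncolored, and mixed feeders as sucrose-only, distorting both avoidance and the fraction feeding. Agarose could hold fine precipitate in place while still looking colored, and I could not repair this statistically.

I would hold off for one bench check. Precipitation is a plausible risk, though far from certain. Mix each dye with sucrose and 2 mM papaverine without agarose, leave for two hours at 25°C, spin, and compare pellets and supernatant color with papaverine-free mixtures. Proceed if both stay dissolved, and otherwise substitute a dye that does.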